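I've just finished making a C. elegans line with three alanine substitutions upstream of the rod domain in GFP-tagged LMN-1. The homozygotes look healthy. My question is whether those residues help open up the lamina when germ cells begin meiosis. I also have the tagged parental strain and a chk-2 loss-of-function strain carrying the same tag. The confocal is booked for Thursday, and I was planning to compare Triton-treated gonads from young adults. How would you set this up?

Add unextracted gonads from all three strains, and treat their rim-to-interior lamin ratio as a principal result. Your mutant retains other sites, whose phosphorylation could make it look normal in Triton even if the usual inward shift of lamin is largely gone.

For these samples, find the distal mitotic region and the transition zone, recognizable by its crescent-shaped nuclei. Image through each nucleus's equator and analyze that plane alone, as projecting a stack mixes envelope with nucleoplasm. Set the exposure so the faint interior registers above background without saturating the rim.

Measure mean rim, interior, and background intensities, then work out:

Q = (rim − background)/(interior − background) for every nucleus.

D = mean transition-zone Q/mean mitotic Q for every gonad.

Expect parental D to be less than 1. Compare D between strains, with the gonad as your unit of replication. The case for its greater sensitivity is still thin and there is no standard cutoff, so use Thursday's variability to size the full experiment.

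In parallel, extract dissected gonads for five minutes with 0.5% Triton X-100 in PBS. Fix for ten minutes in 2% formaldehyde, wash, and get your images within a day. Calculate 100 × meiotic rim intensity/mitotic rim intensity within each gonad. Trust the run if the parent loses signal on entering meiosis and recovers resistance by mid-pachytene, while chk-2 holds its signal. Because chk-2 gonads lack normal crescents, use the corresponding position along the gonad.

Then read the results as a pair. D approaching 1 with retained lamin means loosening is badly impaired. D approaching 1 with normal washout means your residues contribute, probably together with others. If neither differs from the parent, report no detectable effect and mutate more sites in combination.

Healthy worms can still have this defect. For corroboration, look for increased peripheral heterochromatin. Showing that the residues actually carry phosphate will take a separate experiment.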